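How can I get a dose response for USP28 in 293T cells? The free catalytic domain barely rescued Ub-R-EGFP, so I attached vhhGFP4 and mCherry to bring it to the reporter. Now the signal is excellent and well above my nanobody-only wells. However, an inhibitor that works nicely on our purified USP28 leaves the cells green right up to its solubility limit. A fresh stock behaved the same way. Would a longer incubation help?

More time is unlikely to help, because your signal may not need catalysis. With a binder as tight as vhhGFP4, even a dead deubiquitinase can keep the reporter almost fully stable. The nanobody alone protects it less, which makes your window look real. Persistent binding may shield the reporter or its ubiquitin chains, although that is unproven. Subtracting the proper background would leave little signal, so change the binder.

1. Make vhhGFP4(R35Q)-mCherry-USP28. This is the step that matters most, because it sharply cuts passive stabilization while preserving useful recruitment. Identify the residue as the arginine directly before the conserved framework 2 tryptophan. Try E103Q instead if necessary. The double mutant is too weak, and S33A and Y37A do too little.

2. Pair each nanobody you try with active USP28, catalytically dead USP28 and no enzyme.

3. Compare them with expression taken into account. Divide transfected cells into log-spaced mCherry bins, then fit mean EGFP against mean mCherry using a four-parameter logistic. Read off M, the mCherry level needed to pass an EGFP threshold defined by untransfected cells. Relative activity equals M(reference)/M(test), so needing twice the expression means half the activity.

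4. Pick the variant giving a strong signal and the clearest difference between active and dead. Reduce affinity again if dead enzyme is still bright, and back off if active enzyme looks like your free domain. Verify that a validated USP28 inhibitor reduces EGFP.

5. Establish stable pools and expose them to serial dilutions for 16–24 hours. Normalize EGFP to untreated cells and fit the IC50. Run tethered USP7 alongside to catch nonspecific effects.

Your cellular IC50 may still be hundreds of times higher than the biochemical one. Also, experience with this fix covers only truncated USP28 and USP7 in 293T cells, so repeat the active-versus-dead check if you move to full-length protein.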